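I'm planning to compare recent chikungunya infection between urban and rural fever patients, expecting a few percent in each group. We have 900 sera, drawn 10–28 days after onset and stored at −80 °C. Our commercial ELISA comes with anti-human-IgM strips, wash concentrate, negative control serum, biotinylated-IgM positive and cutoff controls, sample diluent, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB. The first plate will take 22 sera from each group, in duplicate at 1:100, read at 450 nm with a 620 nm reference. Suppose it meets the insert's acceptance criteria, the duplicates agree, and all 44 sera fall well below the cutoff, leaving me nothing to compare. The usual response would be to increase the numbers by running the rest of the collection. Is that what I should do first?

Zero out of 44 would be unremarkable by itself. If I take your few percent as 3%, you would expect only 1.3 positives and would see none about 26% of the time. That favours running more sera, provided the plate shows that the assay can detect a real case.

Your timing is good, since IgM is normally detectable by days 10–28, and it keeps well at −80 °C. A 1:100 dilution is typical for this format. Unrelated IgM competes for the capture surface, but the assay is designed around that. Biotin in the sera could interfere with streptavidin, and any azide in the diluent could inhibit peroxidase, but both should be washed away before the conjugate arrives. The wavelengths are right for stopped TMB, and passing controls show that colour development works.

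What makes those controls turn colour, though? They are biotinylated IgM, so the strip captures them and streptavidin-peroxidase binds them directly. They need neither the antigen nor the detection antibody, whereas a patient's IgM needs both. If either reagent were degraded, wrongly diluted or left out, the positive and cutoff controls could still pass, the negative would still be negative, and every patient would read low in good duplicate agreement. Nothing on your plate separates that failure from a true absence of cases.

I have no grounds to say the reagents have failed, and chance may well be the whole explanation. But I am confident that these controls leave the virus-specific steps untested, and you could spend the remaining 856 sera and many plates with the same doubt unresolved.

So I would first run one strip with the kit controls and two or three independently confirmed chikungunya IgM-positive human sera, ideally including a weak one, at 1:100 with the same reagent lots and procedure. If they read positive, accept your 44 negatives and run the rest of the collection. If they do not, sort out the antigen and detection antibody before thawing more samples.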